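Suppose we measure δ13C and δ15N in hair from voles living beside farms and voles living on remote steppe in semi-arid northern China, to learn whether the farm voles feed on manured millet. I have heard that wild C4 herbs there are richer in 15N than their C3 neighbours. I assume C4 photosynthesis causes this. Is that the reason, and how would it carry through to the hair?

Those C4 herbs average about 2‰ higher in leaf δ15N than biennial and perennial C3 herbs. The cause is unsettled: it could be nitrogen metabolism or uptake, or their life as weedy annuals. Labs also differ, sometimes finding C3 plants higher, so measure the gap, D (C4 minus C3), among neighbouring plants at several unmanured local sites, weighting species by likely nitrogen contribution.

Start from a C3 diet with δ15N equal to B. A vole drawing a share p of its nitrogen from wild C4 plants eats (1 − p)B + p(B + D), which is B + pD. Its hair adds a trophic step, T, giving B + pD + T.

For comparable voles sharing a baseline, B and T cancel, leaving D × (p_farm − p_steppe). Weeds alone can therefore lift both isotopes.

To obtain p, estimate the C4 fraction f from δ13C and use the forage nitrogen concentrations: p = fN4 / (fN4 + (1 − f)N3).

Subtract the predicted difference from the observed one, propagating uncertainty. If the remainder is indistinguishable from zero, conclude that weeds suffice. If it is clearly positive, pursue manured millet as one candidate.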